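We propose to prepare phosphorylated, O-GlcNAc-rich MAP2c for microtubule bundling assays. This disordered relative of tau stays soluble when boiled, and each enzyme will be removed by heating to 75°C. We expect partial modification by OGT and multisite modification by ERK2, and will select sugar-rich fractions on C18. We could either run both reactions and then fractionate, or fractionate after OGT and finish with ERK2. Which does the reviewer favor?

Repeated heating would ordinarily concern me, but a disordered protein that survives boiling should tolerate it. My reservation is that the first route generates many variants just before a delicate separation. When molecules already elute differently for unrelated reasons, position in the peak may say little about the property being selected.

Phosphoforms could have that effect here, leaving the selected fractions no richer in sugar than the load. Tau on C8 can be enriched for O-GlcNAc while unphosphorylated, but shows no detectable enrichment afterward, probably for this reason. Prior phosphate improves its glycosylation only about 1.4-fold, and prior sugar barely alters ERK2's total.

For MAP2c on C18 this remains a suspicion, so I favor the second route, subject to a pilot. Fractionate small glycosylated samples with and without phosphate, and see whether sugar content varies across each peak. Also compare phosphate uptake with and without sugar. If MAP2c behaves like tau, glycosylate, enrich, recycle the poor fractions, and phosphorylate the combined pool.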